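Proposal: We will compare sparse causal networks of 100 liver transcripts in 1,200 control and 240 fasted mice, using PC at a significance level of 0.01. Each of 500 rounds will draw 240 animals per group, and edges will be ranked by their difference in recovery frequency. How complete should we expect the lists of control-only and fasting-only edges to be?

Review: One sampling rule is serving two opposite questions about unequal groups. Shrinking the richer dataset removes its advantage in detecting weak shared effects, but also hides effects that it alone contains. The bargain depends on which group must supply the positive evidence.

Control-only edges must be detected in controls, yet every fit sees just a fifth of them. Expect real edges to slip down that list, understating what fasting abolishes. In sparse networks like these, that loss usually outweighs the false differences removed. The fasting-only list pays no such price, because the fasted group keeps its size.

Please split the analysis. Bootstrap the fasted mice at 240, with replacement, throughout. For control-only edges, bootstrap controls at 1,200 and rank by control minus fasted frequency. For fasting-only edges, repeatedly draw 240 controls without replacement and reverse the subtraction, which generally ties or improves the area under the ROC curve.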